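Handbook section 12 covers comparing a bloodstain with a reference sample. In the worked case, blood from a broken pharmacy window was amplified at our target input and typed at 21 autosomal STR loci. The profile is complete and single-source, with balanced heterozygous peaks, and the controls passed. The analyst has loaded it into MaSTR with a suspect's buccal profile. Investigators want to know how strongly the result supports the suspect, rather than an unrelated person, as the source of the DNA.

1. Check how many positions the suspect could occupy, because this determines whether the choice of likelihood ratio (LR) matters. In mixtures with several unknowns, MaSTR's Simple ("sub-source") LR multiplies locus results without tracking position. It can then falsely support inclusion, especially with one contributor too many, so those cases need the Overall LR. This stain has one donor and therefore one position.

2. Run the usual one-contributor analysis, since nothing in the profile makes a second donor plausible.

3. Take the ordinary product of the locus LRs. The Overall LR averages whole-profile products across positions, and averaging a single product leaves it unchanged. Neither definition has an advantage here.

4. Check the magnitude to catch setup errors. For a clear, complete match, the LR should be close to the reciprocal of the random match probability, calculated with the same allele frequencies and population correction.

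5. Report that LR on the standard template. State both propositions, because the figure compares the suspect with an unrelated person and does not cover relatives.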